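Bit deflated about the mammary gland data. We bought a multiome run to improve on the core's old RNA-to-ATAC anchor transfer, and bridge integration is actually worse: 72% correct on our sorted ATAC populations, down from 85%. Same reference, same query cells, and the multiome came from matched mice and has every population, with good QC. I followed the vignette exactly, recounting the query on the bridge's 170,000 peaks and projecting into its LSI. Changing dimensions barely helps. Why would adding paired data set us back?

My first suspect is the switch to peaks, since anchor transfer normally uses gene activity. Most peaks go undetected in any one cell, which can cost more accuracy than their enhancer detail adds.

To check whether that applies here, keep the bridge but give it gene activity (gene body plus 2 kb upstream), counted and normalised identically in bridge and query. Recompute its ATAC reduction and reproject.

Next is a batch effect between multiome and standalone ATAC, which projection doesn't itself correct. Plot both together in the bridge's LSI, coloured by assay. If matching populations are offset, compute a joint LSI, correct by assay with Harmony or reciprocal LSI integration, and rebuild the bridge mapping in that space, dropping depth-correlated components.

If they already overlap, check the reference labels transferred onto the multiome RNA, since mistakes there propagate. Correct those using markers, then transfer directly from multiome ATAC to your query.

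Score each attempt per sorted population. If none beats 85%, keep the core's labels. The multiome still earns its cost by linking peaks to genes.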